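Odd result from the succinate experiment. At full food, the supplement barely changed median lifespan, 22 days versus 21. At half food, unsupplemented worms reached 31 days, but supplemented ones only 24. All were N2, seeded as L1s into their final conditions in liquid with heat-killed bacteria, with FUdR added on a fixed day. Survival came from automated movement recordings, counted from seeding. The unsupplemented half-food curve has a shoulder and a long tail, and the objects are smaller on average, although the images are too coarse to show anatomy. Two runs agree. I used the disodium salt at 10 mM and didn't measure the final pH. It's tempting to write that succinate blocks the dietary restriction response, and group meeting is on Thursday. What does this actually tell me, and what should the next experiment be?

It shows that succinate shrinks the apparent gain from half food, but not yet that it blocks dietary restriction. My first suspicion is that half food from L1 produces dauers or delays development, giving smaller objects and a long tail. Heat-killed bacteria can leave so little margin that halving them arrests larvae, probably because heating destroys nutrients needed for growth. Fixed-day FUdR would then catch those worms immature, and counting from seeding includes the delay. Succinate may simply help them develop, perhaps as extra fuel. It could also relieve adult restriction nutritionally, or act through the added 20 mM sodium. A pH shift is less likely in buffered medium.

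Before Thursday, measure the pH and examine any remaining wells under a microscope for thin, dark larvae or stunted adults. The arrest threshold may vary between food batches, so seed all four conditions again on the same batch if you can, stage them on the usual FUdR day, and test for dauers with 1% SDS for 30 minutes.

Then grow everything on full food to late L4, add FUdR, and split into the four conditions as young adults. Match pH, include 20 mM NaCl controls, count from adulthood and check some deaths by hand, since still worms can fool the tracker. Test the food by succinate interaction. If it disappears, development was the likely cause. If it persists, run a food dilution series in adults to distinguish a shifted optimum from a blocked response.

At group meeting, I'd say, "Succinate reduces the survival gain at half food, and we're testing whether that reflects larval arrest or adult ageing."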